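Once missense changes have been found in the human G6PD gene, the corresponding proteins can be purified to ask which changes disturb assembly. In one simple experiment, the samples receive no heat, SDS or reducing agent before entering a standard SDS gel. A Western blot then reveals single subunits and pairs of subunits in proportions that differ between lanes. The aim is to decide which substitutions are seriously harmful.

Only about 30% of active wild-type G6PD remains dimeric during partially native electrophoresis, and the rest runs as monomer. A dimer that has lost structural NADP+ binding resists this separation and travels more slowly, even when the protein is thermally unstable and nearly inactive. Its slowness is attributed, by inference, to a distorted shape. Scoring total dimer as successful assembly would thus give high marks to severe variants.

Begin with matched incubations, because ligands and buffer alter assembly. One suitable condition is 30 minutes at 23 °C with 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl. Run wild type alongside, adding K403Q as a defective reference if possible.

The decisive step is to split the signal near 116 kDa. Measure the top (T), middle (M) and bottom (B) dimer bands individually, along with the monomer (m), and remove background from each. The top fraction is T / (T + M + B + m), and the other three fractions use the same denominator. Collect at least three independent runs, then apply one-way ANOVA with Dunnett's comparison to wild type for each fraction.

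Read a gain in top dimer with a loss of monomer as a defect, even if the mutation lies far from the NADP+ site. Larger gains may be listed as worse, though that order has limited support. Variants matching wild type may still be impaired, so give them equal rank and distinguish them by specific activity and thermostability.

Not every laboratory finds the same pattern. Test yours by confirming that complete denaturation removes the shift, and examine flagged proteins by activity assay and size-exclusion chromatography, since the gel does not report proportions in solution. Establish a fresh baseline if you switch to Coomassie, and validate separately before interpreting cross-linked material or another enzyme this way.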